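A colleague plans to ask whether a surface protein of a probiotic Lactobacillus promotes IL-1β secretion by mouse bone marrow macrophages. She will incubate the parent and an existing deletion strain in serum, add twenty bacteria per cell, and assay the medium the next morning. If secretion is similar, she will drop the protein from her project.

The cytokine in each well comes from cells responding to bacteria around them and within them, and the inoculum does not fix how those are divided. With Group A Streptococcus in unprimed THP-1 macrophages, one strain lacking streptolysin O is engulfed more than its parent. Serum raises its entry further and leaves little of its IL-1β deficit. Whether Lactobacillus does anything similar needs checking before a protein is discarded.

I recommend running both strains with and without the serum incubation. She should kill external bacteria with an antibiotic effective against both, then wash, lyse and plate companion wells shortly after infection and again the next morning.

If counts agree at both times, her comparison stands at similar load. If they diverge, she should titrate the doses and compare secretion where intracellular numbers coincide, noting that external numbers will then differ. Without that step or a verified uptake block in both strains, she can state only what equal inputs produce.

The protein should stay in her project until these comparisons are complete.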